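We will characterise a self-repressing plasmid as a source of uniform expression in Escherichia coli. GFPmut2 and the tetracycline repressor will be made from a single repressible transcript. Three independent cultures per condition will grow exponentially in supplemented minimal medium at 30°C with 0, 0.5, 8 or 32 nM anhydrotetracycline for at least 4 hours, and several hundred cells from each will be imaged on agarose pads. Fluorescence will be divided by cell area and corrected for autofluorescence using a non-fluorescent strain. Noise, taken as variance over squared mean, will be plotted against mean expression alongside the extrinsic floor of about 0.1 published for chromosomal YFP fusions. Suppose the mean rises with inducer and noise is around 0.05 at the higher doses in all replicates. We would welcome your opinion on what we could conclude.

The floor of about 0.1 is an empirical value for abundant chromosomal fusions in growing E. coli, so borrowing it assumes comparable physiology and measurement. Your exponential cultures in supplemented minimal medium at 30°C, with size normalisation and autofluorescence correction, are broadly the same kind of material.

Could the remaining differences in protocol or fluorophore explain the gap? They would have to halve the noise, taking the coefficient of variation from about 32% to 22%. GFPmut2 and the usual YFP reporters mature quickly relative to these doubling times, so both average fluctuations mainly over the dilution time. At the higher doses, photon noise and autofluorescence should contribute little. Growth and imaging differences could shift the benchmark, making the exact twofold margin soft, but nothing here points to a large bias in your favour. Plasmid copy number variation would ordinarily add noise, making your result harder to achieve.

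Incomplete equilibration after four hours is another possibility, but cells responding at different rates would generally broaden the distribution, so it is an unlikely source of false uniformity.

I would conclude that the plasmid gives inducible, reproducibly uniform expression, with a coefficient of variation near 22% at the higher doses and noise below the published chromosomal benchmark. That fits negative feedback buffering copy number and other extrinsic variation. Describe 0.1 as a reference value, since it is not a universal limit. To additionally claim how much reduction the feedback itself causes, you would need the same reporter and backbone without autorepression at a matched mean.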